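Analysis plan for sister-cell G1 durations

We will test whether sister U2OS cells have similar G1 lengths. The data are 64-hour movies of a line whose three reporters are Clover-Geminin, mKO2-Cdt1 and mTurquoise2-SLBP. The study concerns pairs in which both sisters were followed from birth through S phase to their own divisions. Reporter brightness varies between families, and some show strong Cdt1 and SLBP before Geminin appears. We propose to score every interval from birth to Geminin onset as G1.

We will score the intervals as proposed and retain the bright cells. Very high Cdt1 and SLBP with low Geminin is a concern when G1 is assigned from a single image or a sorter reading, because cells with that appearance are often quiescent or senescent. Here every cell was seen to enter S phase and divide, so its ability to cycle is already known. A brightness cutoff would discard valid pairs and could selectively remove long G1 intervals.

Nuclei will be segmented on the three merged channels, with background subtracted from a ring around each nucleus. Sister assignments will be checked by eye at cytokinesis. Geminin onset will be the first of three consecutive frames above a threshold fixed before analysis, and G1 length will be onset time minus birth time.

We will estimate similarity between sisters with an intraclass correlation and obtain its confidence interval by resampling whole families. The conclusions will apply to pairs that complete a cycle within the recording.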